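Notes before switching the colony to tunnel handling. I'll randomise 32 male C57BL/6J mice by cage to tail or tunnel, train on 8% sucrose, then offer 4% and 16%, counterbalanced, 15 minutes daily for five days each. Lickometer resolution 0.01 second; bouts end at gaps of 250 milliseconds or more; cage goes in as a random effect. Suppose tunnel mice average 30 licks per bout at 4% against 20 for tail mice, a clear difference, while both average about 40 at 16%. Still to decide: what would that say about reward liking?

It would say that tail-handled mice like weak sucrose less than tunnel-handled mice do, with no detectable difference for strong sucrose. That is a blunted response to a modest reward, and it would support switching to tunnels.

Licks per bout generally rises with sucrose concentration and is a better guide to palatability than total intake, which also reflects thirst and satiety. Both groups show that rise, from 20 to 40 for tail mice and from 30 to 40 for tunnel mice, so the measure is behaving properly and tail mice can still respond well to sweetness. The convergence at 16% could mean that a strong reward overcomes the deficit, or that bout size is near its ceiling. Either way, I should report the handling by concentration interaction and the comparison at each concentration, keeping cage as the random effect.

Could the 250 millisecond cutoff manufacture the difference? Mice lick roughly every 100 to 140 milliseconds within a run, so the cutoff is about twice the usual interval, and 10 millisecond resolution is ample. An occasional missed lick will split a bout, but the same rule applies to both groups. To cut bouts by a third artificially, tail mice would need a slower rhythm or poorer spout contact, and that should also shorten their bouts at 16%, where they match the tunnel mice. Long runs would, if anything, be more vulnerable to splitting. If they simply pause more often when the solution is weak, that is the behaviour I am trying to measure. The cutoff can stay.

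Randomising by cage lets me attribute the difference to handling, and counterbalancing takes care of concentration order. I would write it up as lower hedonic responding to 4% sucrose after tail handling, relative to tunnel handling, in male C57BL/6J mice.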